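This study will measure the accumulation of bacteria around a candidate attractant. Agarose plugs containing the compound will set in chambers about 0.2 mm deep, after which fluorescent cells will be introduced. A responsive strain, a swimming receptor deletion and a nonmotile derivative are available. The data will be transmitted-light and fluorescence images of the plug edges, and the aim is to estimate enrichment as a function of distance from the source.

Reference conditions. The baseline will come from swimming cells that are not responding: the responsive strain with buffer plugs, and the receptor deletion with attractant plugs. The latter also accounts for metabolism of the compound. Neither is expected to accumulate appreciably.

Rationale. The nonmotile strain will not be the denominator, because we expect it to be nearly absent beside the gel and to plateau farther away. Dividing by it would inflate enrichment without bound. Filling probably leaves an undisplaced, cell-free layer, with a crossing time of roughly w²/(2D). Taking w as 50 µm purely for illustration gives nearly two hours for nonmotile cells (D about 0.2 µm²/s) and seconds for swimmers (a few hundred µm²/s).

Acquisition. All conditions will be imaged 25 minutes after loading, on opposite sides of four independent plugs each.

Profiles. Distance will be measured from the gel boundary traced in transmitted light, regardless of where cells begin. Density will be calculated in bands parallel to that boundary, at most 10 µm wide, and divided by the profile's distant plateau. The distance at which nonmotile density reaches half its plateau will be reported as the gap width.

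Outcome. Enrichment in each band will be the normalized density of the responsive strain with attractant divided by that of a swimming reference, reported for both references. Fluorescence ratios will omit bands with too few cells to rise above background. Nonmotile cells will not serve as a physiological control where they are missing.

Verification. The gap has been described in only one chamber design, with no tested mechanism or general width. We will therefore load nonmotile cells around buffer plugs and check that any gap appears immediately, excludes inert cell-sized beads and admits swimmers. If swimmers are excluded too, we will look for a gel skirt or tracing error. If the gap grows, we will look for flow.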